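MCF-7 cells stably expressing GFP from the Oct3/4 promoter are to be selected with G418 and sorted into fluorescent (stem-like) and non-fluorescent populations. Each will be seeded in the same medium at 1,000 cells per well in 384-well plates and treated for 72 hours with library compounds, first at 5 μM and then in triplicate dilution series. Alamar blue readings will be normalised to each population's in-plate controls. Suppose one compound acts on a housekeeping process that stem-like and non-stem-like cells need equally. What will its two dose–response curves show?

The detail to notice is that the two populations are sorted from one engineered line and each is scored against its own controls. That matters because a model in which the stem-like cells were simply more fragile would make any toxic compound look selective.

For that to happen, the fluorescent cells would need some substantial extra burden. Both populations have been through G418 selection and the sorter, however, and both are seeded at the same density in the same medium for the same time. GFP itself is usually well tolerated. Any baseline difference in attachment or in reduction of Alamar blue is largely divided out by normalising to each population's controls.

Growth rate is not fully corrected by this normalisation, since faster-dividing cells can appear more sensitive in a fixed-time assay. But 72 hours allows only roughly two or three MCF-7 doublings, so a modest difference in rate would give only a small shift. If the stem-like cells divide more slowly, they would tend to look slightly more resistant, which would not create false selectivity for them.

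The two curves should therefore nearly overlap. Each will fall from about 100% of control at low doses through a similar concentration range, giving similar IC50 values and a selectivity ratio near one. The compound may score as active at 5 μM, but the dilution series will identify it as non-selective.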